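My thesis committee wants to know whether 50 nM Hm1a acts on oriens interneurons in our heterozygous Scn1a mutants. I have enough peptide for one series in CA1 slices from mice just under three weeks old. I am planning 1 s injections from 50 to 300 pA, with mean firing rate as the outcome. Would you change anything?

Your only outcome is sustained firing, which can hardly budge in these cells even when they respond. Hm1a trims threshold by a few millivolts, likely tipping borderline inputs into spikes.

Spend the peptide on two other measurements. With no synaptic blockers, adjust Schaffer collateral stimulation until ten shocks at 1 Hz produce four to six spikes, then retest in Hm1a at the identical intensity. Measure threshold with 10 ms rheobase pulses in both periods. Give your committee those two group changes, each compared with time-matched vehicle.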